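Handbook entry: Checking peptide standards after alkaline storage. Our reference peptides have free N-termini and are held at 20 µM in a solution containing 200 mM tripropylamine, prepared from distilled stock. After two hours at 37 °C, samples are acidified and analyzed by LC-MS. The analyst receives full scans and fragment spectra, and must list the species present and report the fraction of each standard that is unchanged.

The tripropylamine is in ten-thousandfold excess, so even its trace propionaldehyde can outnumber the peptide and modify N-termini. Distillation does not reliably prevent this.

1. Multiply amine concentration by aldehyde fraction to judge exposure. A rough, indirect figure of 0.05–0.07% gives 100–140 µM here, which signals risk without predicting yield.
2. Make the solution on the day, because wet stocks may accumulate aldehyde.
3. **Add n-propylamine to 14–18 mM (7–9 mol%) and wait 20 minutes at room temperature before adding peptide.** This is the key step, because it traps the aldehyde. Choose another base if amine-reactive labeling follows, since n-propylamine competes for label.
4. Search for the parent and its +40.031 Da Schiff base, dividing the shift by charge. Omitting the adduct inflates the unchanged fraction.
5. Verify accurate mass, shifted b ions and unshifted y ions to establish composition and site.
6. Run base-free, untreated and pretreated samples, plus a propionaldehyde-spiked positive control. Among the first three, only the untreated sample should show adduct. Measure its abundance, because yields at millimolar amine are unknown and may be small.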